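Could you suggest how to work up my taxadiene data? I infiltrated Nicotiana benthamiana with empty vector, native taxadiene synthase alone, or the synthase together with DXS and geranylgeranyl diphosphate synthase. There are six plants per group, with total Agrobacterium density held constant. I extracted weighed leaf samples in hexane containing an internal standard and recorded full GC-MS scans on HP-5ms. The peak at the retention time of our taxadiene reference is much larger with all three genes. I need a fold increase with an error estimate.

An ion trace counts everything that produces that ion at that moment, so its area measures taxadiene only when nothing else contributes. In N. benthamiana, this becomes a problem when HMG-CoA reductase (HMGR), especially truncated HMGR, is overexpressed. It raises a native compound that elutes about 0.1 minute before taxadiene on HP-5ms and shares m/z 272, 257, 122 and 107. Such experiments need a booster-only control and a check for that compound's extra ions at 218, 203, 175 and 147.

None of your constructs carries HMGR. Your two added enzymes supply precursor through the plastid route that the native synthase uses, so ordinary integration is appropriate.

1. Make the routine identity check by matching the peak's retention time and full spectrum to your reference. Confirm that the empty-vector extracts lack the peak.
2. Integrate m/z 122 with the same baseline settings for every sample, using 272 as a qualifier ion.
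3. Confirm that the largest peaks fall within the detector's linear range. Dilute and reinject any that do not, since saturation would understate the gain.
4. For each plant, calculate the normalized response as taxadiene area divided by internal standard area, multiplied by the amount of standard added, and divided by leaf mass.
5. Take the natural logarithm of each response. Calculate the difference between the means of the three-gene and synthase-only groups, with a 95 percent Welch confidence interval. Treat plants as the replicates, averaging any repeat injections first.
6. Exponentiate the difference and both interval limits to obtain the fold increase and its uncertainty.

For absolute yields, also run a calibration series of your reference with the same internal standard. A gain of severalfold, up to roughly tenfold, is reasonable for this enzyme pair, and you can report it as increased taxadiene without changing the separation.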